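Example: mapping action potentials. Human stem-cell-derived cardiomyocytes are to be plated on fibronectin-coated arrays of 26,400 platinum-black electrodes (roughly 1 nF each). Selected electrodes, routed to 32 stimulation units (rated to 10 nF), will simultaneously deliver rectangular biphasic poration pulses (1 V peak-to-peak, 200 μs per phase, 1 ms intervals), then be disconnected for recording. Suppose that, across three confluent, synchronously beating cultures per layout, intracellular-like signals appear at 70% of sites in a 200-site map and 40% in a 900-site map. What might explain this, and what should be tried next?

The 900-site map most likely overloads the stimulation units, so the next thing to try is porating those sites in smaller batches.

Electrodes connected to one unit are in parallel, so their capacitances add. With 200 sites shared among 32 units, each drives about 6 nF, within its 10 nF rating. With 900 sites, each drives about 28 nF, nearly three times the rating. An overloaded unit charges its electrodes too slowly, so the brief 200 μs phases are likely to become rounded and may never reach full voltage. Fewer membranes are then porated. Poor cell coverage is a weaker explanation, since cultures in both layouts were confluent and beating synchronously.

The limit is about ten electrodes per unit, or 320 at once. Pulse four evenly distributed batches of 225 in quick succession, then record promptly, before the pores reseal. A return towards 70% would support overloading as the cause. If the yield stays near 40%, examine cell contact and electrode quality at the additional sites.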